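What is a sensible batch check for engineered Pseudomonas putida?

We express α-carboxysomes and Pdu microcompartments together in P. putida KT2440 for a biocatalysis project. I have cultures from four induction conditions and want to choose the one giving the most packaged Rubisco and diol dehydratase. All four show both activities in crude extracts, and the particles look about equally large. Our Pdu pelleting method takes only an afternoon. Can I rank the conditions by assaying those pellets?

Assaying one pellet per culture is the natural shortcut, but it could score a good carboxysome producer as zero. A Pdu preparation can yield dehydratase with no detectable Rubisco, while a carboxysome preparation does the opposite. Matching diameters and even shared shell proteins don't guarantee joint recovery.

Halve each culture while the cells are intact. Take one portion through the Pdu method, using B-PER II and lysozyme, clarification, and pelleting at 20,000 × g. Take the other through the carboxysome method, using sonication with CelLytic B, clarification, pelleting at 47,000 × g, and a 10–50% sucrose gradient. Resist merging them, because nobody knows what causes the selectivity.

Measure both activities in every preparation, then compare induction conditions within each method. Blot for both shell families and inspect the particles by electron microscopy. Keep lysates and waste fractions so that you can trace any absent activity.

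This behaviour is established only in Salmonella. Before trusting your ranking, put single-operon P. putida strains through both methods to see what each recovers and carries over.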